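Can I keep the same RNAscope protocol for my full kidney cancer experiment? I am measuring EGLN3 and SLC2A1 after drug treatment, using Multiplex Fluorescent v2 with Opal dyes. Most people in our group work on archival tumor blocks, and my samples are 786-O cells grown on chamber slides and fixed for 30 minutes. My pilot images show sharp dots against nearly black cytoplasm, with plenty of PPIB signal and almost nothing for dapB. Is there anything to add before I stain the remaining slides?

You can keep it as it is. Your labmates may need an alkaline peroxide photobleach when the native fluorescence of their blocks drowns out the dots. They should fit it between the last AMP and the first HRP reagent, because doing it before the probes bind costs signal. Your cytoplasm is nearly black and your dots are sharp, so there is nothing for a bleach to fix.

Fix the remaining cultures exactly as you did the pilot, and repeat the same pretreatment, including the kit's peroxide block and your protease dilution. Hybridize, work through the three AMP reagents with their washes, and continue straight into detection. Finish HRP, Opal and blocker for one channel before starting the next, then add DAPI and coverslip.

Stain drug and vehicle wells together, and reserve wells for PPIB and dapB in every run. Choose exposures that do not saturate the brightest condition and use them everywhere. You can then compare dots per cell, treating independent cultures as your replicates.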